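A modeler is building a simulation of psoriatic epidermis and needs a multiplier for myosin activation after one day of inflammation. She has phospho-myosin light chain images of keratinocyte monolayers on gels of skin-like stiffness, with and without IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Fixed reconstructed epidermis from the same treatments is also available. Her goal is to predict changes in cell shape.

Mean staining is I = Σ aᵢsᵢ, where aᵢ is each layer's area fraction and sᵢ its background-subtracted intensity. A monolayer supplies one matrix-anchored term. Tissue adds differentiated, junction-dependent layers, which matching stiffness cannot supply.

The ratio R = I(treated)/I(control) therefore need not transfer. With these cytokines it can exceed one in monolayers yet fall below one in epidermis, although both show disrupted junctions and nuclear YAP.

She should calculate R from independent tissue cultures, overall and by layer. This also checks the thinly documented decrease. Converting R into force requires mechanical measurements.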